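A biochemist naturally assumes that a bait protein recovered on beads is a fair loading control for the partner it captures. Yet under stringent washing, more bait can stay put when the partner binds. A poorly binding mutant is then divided by a smaller number, and looks better than it is.

An RNA sequencing analyst likewise assumes that each gene's count grows in proportion to a sample's total reads. Many do not, so dividing by the total leaves trends that can create or conceal correlations between genes. Both corrections depend on untested behaviour of a reference.

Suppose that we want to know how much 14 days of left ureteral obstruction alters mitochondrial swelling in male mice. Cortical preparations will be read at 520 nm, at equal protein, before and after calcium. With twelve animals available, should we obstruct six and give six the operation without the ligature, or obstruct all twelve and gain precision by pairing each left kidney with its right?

The second design also takes a reference on trust, and any change that the reference shares with the sample will cancel. Like the recovered bait, the right kidney is exposed to the very thing under study, here through added workload and a common circulation. As with the genes, a correction that suits one readout may fail for another.

After 14 days, mitochondria from the unobstructed side can themselves be substantially impaired. Their starting absorbance may be little over half of normal, suggesting swelling, even while membrane potential looks healthy. Twelve pairs could thus give a precise underestimate. No recalculation can repair it, because the healthy value was never measured.

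Choose the design with shams. Process the three kidney groups together, and estimate obstructed against sham, right against sham, and the paired difference, each with a confidence interval. Report absolute absorbance beside the fractional calcium response, and take obstructed against sham as the effect of obstruction.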